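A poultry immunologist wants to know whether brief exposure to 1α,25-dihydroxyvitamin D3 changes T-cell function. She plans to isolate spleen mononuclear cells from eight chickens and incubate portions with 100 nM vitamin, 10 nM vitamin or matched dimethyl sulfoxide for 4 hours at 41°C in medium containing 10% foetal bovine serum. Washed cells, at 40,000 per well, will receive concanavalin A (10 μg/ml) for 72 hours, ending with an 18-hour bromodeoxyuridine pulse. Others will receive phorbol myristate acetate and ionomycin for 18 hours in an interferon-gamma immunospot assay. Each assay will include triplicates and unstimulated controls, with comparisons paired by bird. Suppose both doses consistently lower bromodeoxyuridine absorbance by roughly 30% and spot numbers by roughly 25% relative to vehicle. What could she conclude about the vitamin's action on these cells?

If your conclusion later proved wrong, I would look first at the cells going into the wells. Had the vitamin killed some, both readouts would fall together while the vehicle and unstimulated controls looked normal. That would require losing roughly a quarter of the responsive cells at both doses. Four hours with 10–100 nM in 10% serum is a mild exposure, well below the micromolar levels associated with nonspecific toxicity. Equal effects across a tenfold range also fit a saturated, high-affinity receptor better than poisoning. Delayed apoptosis isn't excluded, but I think it an unlikely explanation, and viable counts after washing and at harvest would document that.

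The other step your controls can't see is which cell receives the signal. Your preparation includes monocytes, which respond to vitamin D and support concanavalin A responses. Phorbol ester and ionomycin largely bypass that help, so the lower spot count favours a direct lymphocyte effect, although natural killer cells may contribute spots.

You could reasonably conclude that brief exposure dampens T-cell responses in chicken spleen cultures, lowering mitogen-driven DNA synthesis by about 30% and interferon-gamma-secreting cell numbers by about 25%. The effect persists after washing and appears to plateau by 10 nM. Claiming direct action on T cells would require purified cells.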